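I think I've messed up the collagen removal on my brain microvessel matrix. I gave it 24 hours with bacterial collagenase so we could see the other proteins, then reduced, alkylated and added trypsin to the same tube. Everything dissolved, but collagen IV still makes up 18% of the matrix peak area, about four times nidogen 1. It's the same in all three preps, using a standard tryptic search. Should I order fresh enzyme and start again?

No, I wouldn't order enzyme or start again. Collagenase cuts collagen up but doesn't remove it, and because everything stayed in one tube, all the collagen IV went into your digest. Expect it to remain a leading component, even with a standard tryptic search. The likely reason is that its globular NC1 domains resist bacterial collagenase and then give good tryptic peptides after reduction and alkylation. Complete dissolution and three matching preps suggest the digestion worked.

You can check this with the data you have by mapping the collagen IV peptides onto their chains. If most of the signal comes from the last 230 or so residues, it's NC1 and the enzyme did its job. As a rough check on the quantification, α1 should have about twice the area of α2, matching their trimer. A standard tryptic search misses most helical fragments, so also try a semitryptic search with variable hydroxyproline and hydroxylysine. Only abundant, long, fully tryptic helical peptides would make me suspect poor cleavage. In that case, test the enzyme on gelatin or collagen in 50 mM Tris, pH 7.5, with 5 mM calcium chloride at 37 °C, keeping EDTA and reducing agents out.

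The 18% is a share of identified signal rather than of mass, and four times nidogen 1 is plausible for vascular basement membrane digested this way. It also leaves 82% for the other matrix proteins, so removing it all would gain you only about 20% more of them at the same load. If you can see laminins, perlecan, agrin and the nidogens, along with the proteins you care about, use these preps as they are.

If you need more depth, I'd first try a longer gradient or DIA, or separate 20 to 50 µg of pooled digest into six to eight high-pH reversed-phase fractions. To actually deplete collagen next time, try a shorter collagenase treatment, spin at about 16,000 g for 15 minutes before adding trypsin, and digest the pellet and supernatant separately. Analyze both, because laminins and nidogens can be released along with the NC1 domains.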